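When does subtracting a blocked response give the wrong answer? In receptor assays, excess unlabelled antibody fragment is supposed to displace only receptor-bound tracer. With tracers bearing a cell-penetrating peptide, it can also lower binding to cells lacking the receptor, possibly by competing for nonspecific contacts. Specific binding is then overestimated.

In sleep research, ivermectin switches off neurons fitted with a special channel. A high dose also cuts sleep in mice with no working channel, so drug minus vehicle includes more than those neurons' contribution. Both differences contain a hidden second term.

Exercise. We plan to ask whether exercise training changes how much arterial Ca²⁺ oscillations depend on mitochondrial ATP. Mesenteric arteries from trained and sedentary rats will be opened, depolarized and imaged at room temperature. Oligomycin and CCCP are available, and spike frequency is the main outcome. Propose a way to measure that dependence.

Solution. The tempting measure is another subtraction, the activity lost under a blocker. It runs high whenever the blocker suppresses activity by an additional route. Oligomycin takes the place of the fragment or ivermectin, and ATP synthesis is its intended target. The hidden term is oxidative: oligomycin can raise reactive oxygen species (ROS), which inhibit oscillations. A training effect on antioxidant defences could therefore pass for altered ATP dependence. Agreement with CCCP is no safeguard, since CCCP probably acts through mitochondrial depolarization.

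The other assays have controls lacking the target, but these arteries all need their synthase, so we must suppress the second route. Its importance varies between laboratories and needs checking in both groups. Run vehicle, 1 µM oligomycin for 20 minutes and 1 µM CCCP, with and without 10 µM MitoTEMPO, a mitochondrial antioxidant. Measure total ROS and superoxide. Compare 1 − after/before with and without antioxidant, using rats as replicates. Consider ATP loss for any remaining inhibition only after showing that ROS were controlled and ATP fell.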